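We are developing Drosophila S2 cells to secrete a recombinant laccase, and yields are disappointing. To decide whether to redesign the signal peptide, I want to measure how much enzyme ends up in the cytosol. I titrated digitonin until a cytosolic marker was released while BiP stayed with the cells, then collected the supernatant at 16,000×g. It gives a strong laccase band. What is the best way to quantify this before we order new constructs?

First, put that supernatant through a 100,000×g spin for 30 minutes at 4°C, saving a sample beforehand. Laccase on its normal route to secretion travels in vesicles too small to pellet at 16,000×g. BiP mostly stays behind in the ER and gives no reliable warning of them. Until they are removed, your band shows the most free enzyme the extract could contain.

Follow a vesicle marker, such as the fly counterpart of ERGIC-53, to verify that it sediments while your cytosolic marker stays soluble. Next, add trypsin to samples taken before and after the spin, with and without Triton X-100. Laccase that sediments and is digested only with Triton was inside membranes. Put the signals on a per-cell basis, then divide the high-speed supernatant by the total across it and both pellets.

The evidence for this problem comes from a human cell line, so let these controls establish its size in S2 cells. If free enzyme remains, check signal peptide cleavage before redesigning, since it may have entered the ER and returned.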